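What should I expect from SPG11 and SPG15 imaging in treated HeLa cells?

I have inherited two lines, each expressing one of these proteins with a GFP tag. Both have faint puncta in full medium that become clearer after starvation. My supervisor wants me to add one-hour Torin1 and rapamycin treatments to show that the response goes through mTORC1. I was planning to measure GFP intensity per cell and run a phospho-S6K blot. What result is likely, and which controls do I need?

Cells with similarly low mTORC1 signalling can have the kinase in different places. Starvation releases it from lysosomes, while Torin1 and rapamycin can trap it there. Expect the drugs to drive your proteins off lysosomes within the hour, below the fed baseline and opposite to starvation.

1. Write down activity, Rag state and location separately. Fed cells have active, lysosomal mTORC1, with mainly RagA-GTP and RagC-GDP. Starved cells have inactive, dispersed mTORC1 and shift towards RagA-GDP and RagC-GTP. Drug-treated cells should keep fed-like Rags, with inhibited mTORC1 on lysosomes. Give location the most weight.

2. Compare an hour of vehicle, starvation, 250 nM Torin1 and 200 ng/ml rapamycin, giving the drugs in culture medium. Stain for mTOR, GFP and LAMP1. Check that mTOR disperses with starvation and stays punctate with the drugs, which your blot cannot show.

3. Make sure a loss is detectable. Amplify faint GFP with an antibody, and find the floor using RagC knockdown or an hour of 100 nM wortmannin, since the complex also needs PI3P.

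4. Count puncta per cell with one threshold, retaining cells without any. Within each replicate, divide the treated mean by the vehicle mean. Avoid overall intensity, because released protein can make cells look brighter. The imaging evidence gives a direction but no precise fold change, so measure the size yourself.

5. Test the mechanism separately. RAPTOR knockdown removes lysosomal mTORC1 while sparing SPG15 recruitment, so it should prevent the drug effect if trapping is responsible. This rescue is only a proposed check.

Call competition a hypothesis. RAPTOR knockdown alone does not visibly increase recruitment, GDP-locked RagC brings mTORC1 and SPG15 to the same organelles, and direct binding of the complex to Rags is unproven. Other cell types, longer treatments and other Rag partners may also differ. TFEB, for instance, accumulates on lysosomes with Torin1.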